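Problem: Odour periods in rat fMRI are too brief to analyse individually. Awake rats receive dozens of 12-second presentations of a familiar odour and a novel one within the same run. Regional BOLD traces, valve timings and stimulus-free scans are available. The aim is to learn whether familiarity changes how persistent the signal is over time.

Most people would join each odour's periods and compare the detrended fluctuation exponent with the uncut run's. However, joining generally raises that exponent toward segmented rest, mimicking an odour effect.

Keep the equal, onset-aligned pieces, but change the baseline. Cut stimulus-free scans into 12-second pieces, shuffle them and match total length. Fit log fluctuation against log window size over one small-scale range that is straight throughout. Contrast familiar, novel and rest within each region, where real differences can survive. The inflation is not established in rats, so check it against your uncut runs.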